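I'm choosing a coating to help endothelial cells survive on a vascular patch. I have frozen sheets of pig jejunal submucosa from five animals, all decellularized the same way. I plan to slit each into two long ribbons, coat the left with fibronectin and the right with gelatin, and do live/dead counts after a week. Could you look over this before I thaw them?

Change the cut. This tissue has smooth and wrinkled regions running side by side, so your ribbons may be different materials even with matching DNA, collagen and histology. Endothelial viability after a week can be tens of percentage points higher on smooth tissue, which could make the poorer coating win.

Photograph each sheet, separate the regions along their visible boundary, and randomly assign pieces of each region to both coatings. Calculate fibronectin minus gelatin within each region of each pig, then average across pigs with confidence intervals. Combine the regions only if their differences agree.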